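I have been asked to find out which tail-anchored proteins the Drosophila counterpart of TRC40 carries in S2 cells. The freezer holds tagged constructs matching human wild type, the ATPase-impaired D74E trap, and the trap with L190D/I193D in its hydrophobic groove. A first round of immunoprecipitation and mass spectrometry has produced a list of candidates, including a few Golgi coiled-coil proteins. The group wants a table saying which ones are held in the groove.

Most people would start by subtracting everything that comes down with the aspartate mutant. That assumes the groove is dead, but two negative charges may simply change what it accepts. In the human protein, this mutant loses ordinary clients while keeping or enriching golgins with a central transmembrane histidine. Subtraction could delete my Golgi candidates wrongly.

So I will read the transmembrane segments first. Mean Kyte–Doolittle hydropathy around or above 2.05, the value for human Sec61β, favors trapping, with exceptions either way. Separately, I will flag central histidines as predicting retention. Backup targeting routes will not enter that prediction, since Sec61β has them and still needs the groove to be trapped.

The construct I am missing matters most: the trap with lysines at the same two positions. I will express it alongside empty vector and the three existing baits, then immunoprecipitate from ultracentrifuged cytosol without detergent or crosslinker. For each candidate I will divide client signal by bait signal, then divide that by the same ratio for the trap. I will look for gains as well as losses and confirm by blotting, because mass spectrometry can understate real differences.

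Loss with aspartates will mean ordinary groove binding. Retention with aspartates but loss with lysines will suggest charge-sensitive groove binding. Only retention with both will make me consider another mode, perhaps chaperoning.

Next I will stain for the candidates. Trapped clients should turn diffuse, and digitonin washout will show whether that pool is cytosolic. Dependence on the pathway needs its own experiment, in which I deplete the TRC40 and WRB counterparts together and measure client levels.

The charge explanation is a hypothesis drawn from a few related human golgins, so it may not hold in flies. I will replace the histidine in a retained candidate and see whether retention goes away. Even then, co-purification alone will not prove a targeting intermediate.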